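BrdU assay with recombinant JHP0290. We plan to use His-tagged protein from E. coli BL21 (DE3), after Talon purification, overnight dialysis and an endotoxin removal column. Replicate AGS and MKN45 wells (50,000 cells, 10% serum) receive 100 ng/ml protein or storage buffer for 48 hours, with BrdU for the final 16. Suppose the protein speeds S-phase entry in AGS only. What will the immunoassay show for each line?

I'll start with the protein. Some may precipitate during dialysis or remain on the endotoxin column, so the 100 ng/ml should be based on a measurement after that column. Imidazole and leached cobalt should mostly leave during dialysis, and dilution into medium reduces them further. Residual endotoxin would have to be substantial and mitogenic to imitate an effect, which seems unlikely after cleanup at this low dose. Since I am assuming the protein acts on AGS, enough evidently reaches the cells.

Next I follow the BrdU. It enters DNA made between hours 32 and 48, free label is washed away, and the antibody detects what remains after fixation and denaturation. Sixteen hours will label most cycling cells even in control wells, which would hide much of the effect if I were scoring the percentage of positive nuclei. A plate immunoassay, however, sums incorporated label. Faster entry into S phase gives both more synthesis during labelling and more cells from the preceding 32 hours, so the difference should survive.

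Finally, that label must stay on the plate and give a proportional signal. Loosely attached MKN45 cells may wash away, but similarly in both arms. Crowding concerns me more. The well size isn't given, and 50,000 cells would have room in a 24-well plate but be near confluence early in a 96-well plate. These tumour cells keep synthesising DNA when crowded, so I would expect a compressed difference, with complete masking requiring growth arrest or saturated detection. For 96-well plates, I would include a lower density, around 5,000 to 10,000 cells, and keep absorbance within the linear range.

I expect AGS to show higher BrdU signal with JHP0290 than with buffer, probably modestly so, roughly tens of percent given the already strong growth in 10% serum. MKN45 should incorporate BrdU but read essentially the same as its own buffer control.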